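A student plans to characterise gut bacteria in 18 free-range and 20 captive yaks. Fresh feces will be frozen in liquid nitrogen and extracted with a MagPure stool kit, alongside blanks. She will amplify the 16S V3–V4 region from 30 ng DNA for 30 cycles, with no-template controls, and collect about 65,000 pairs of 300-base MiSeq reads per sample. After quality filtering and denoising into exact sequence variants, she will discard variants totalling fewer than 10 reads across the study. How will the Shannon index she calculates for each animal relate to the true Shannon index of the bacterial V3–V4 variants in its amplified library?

The calculated Shannon index should be close to the true value for each library. The index weights each variant by its relative abundance, and even after losses in filtering and merging, tens of thousands of reads will measure the common and moderately rare variants well. Paired 300-base reads also span the roughly 460-base amplicon with enough overlap to allow trimming.

What could undo this is loss of the rare tail. Sequencing misses some scarce variants, denoising discards others or merges them with abundant relatives, and the ten-read filter removes more. These losses lower the index, but a large error would require the lost variants together to make up a substantial share of the library. If roughly 40,000 reads survive per animal, a variant removed by the filter represents at most about 0.02% of a sample. Because the threshold applies across all 38 animals, rare variants shared among them will usually be kept. Even losing 100 variants of five reads each from one animal removes only about 1% of its reads and lowers the index by a few hundredths of a natural-log unit. Richness would suffer much more.

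Extraction and primer biases can make the library differ from the gut community, but they act before the point of comparison here.

The straightforward expectation therefore holds. Each animal's Shannon index will be a good estimate of its library's true value, most likely slightly low.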